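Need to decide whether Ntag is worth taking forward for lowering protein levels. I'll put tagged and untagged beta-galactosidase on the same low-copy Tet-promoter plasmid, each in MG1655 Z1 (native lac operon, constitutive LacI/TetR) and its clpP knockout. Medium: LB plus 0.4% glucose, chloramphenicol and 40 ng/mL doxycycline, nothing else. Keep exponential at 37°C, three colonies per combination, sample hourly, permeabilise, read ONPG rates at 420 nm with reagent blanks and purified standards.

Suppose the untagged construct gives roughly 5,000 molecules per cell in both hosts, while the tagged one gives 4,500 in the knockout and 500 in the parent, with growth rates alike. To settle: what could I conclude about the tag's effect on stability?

I could conclude that Ntag destabilises beta-galactosidase in a ClpP-dependent way, lowering its steady-state level about ninefold. That is worth taking forward.

The untagged enzyme is equally abundant in both hosts, so the knockout does not generally raise expression. The tagged enzyme recovers to 90% of that level without ClpP, so the tag has little effect on synthesis or activity. Similar growth rates rule out differences in dilution.

Could chromosomal LacZ be contributing? With constitutive LacI, glucose and no added lac inducer, it should amount to a few molecules per cell at most, and doxycycline does not induce it. That is roughly 1% or less of even the lowest reading, so it changes nothing.

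At steady state, level equals synthesis divided by the sum of the dilution and degradation rates. A ninefold drop therefore implies degradation about eight times faster than dilution. Assuming a 25-minute doubling time, the effective half-life is roughly three minutes. Next I'll put the tag on the protein I actually want to lower.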